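To learn how much hormone a crab releases at molting, physiologists compare its storage organs before and afterwards. But one hormone sits in small patches easily lost in dissection, especially when molting makes the organs fragile. Tissue left in the animal can pass for hormone secreted.

Brain imagers have a related accounting problem. They cut corrupted frames from a scan, then often assess quality by the head movement in those remaining. That figure omits both the worst movements and the amount cut. The mechanisms differ, but in each case the survivors give a misleading account of the original.

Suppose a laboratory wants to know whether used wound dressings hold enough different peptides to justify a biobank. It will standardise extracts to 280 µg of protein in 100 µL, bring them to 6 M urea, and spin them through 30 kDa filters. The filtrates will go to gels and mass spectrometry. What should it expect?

Once again a verdict rests on what outlasts a removal step, and whatever leaves with the waste is invisible. The filter takes the place of the scalpel or the frame-cutting software. Along with large proteins, it probably holds peptides bound to them or to its membrane. Expect an understated variety, which could sink a worthwhile biobank.

Bad scan frames should stay discarded, but peptide recovery can be improved. Urea alone extracts wound peptides poorly, and mass spectrometry cannot make up the loss. The laboratory should include 0.05% RapiGest, a surfactant, or 0.1% trifluoroacetic acid, wait 30 minutes, and then spin its extracts at 10,000 g. Both additives increase bands and identifications from wound fluid. Any sparse urea-only result should prompt re-extraction before the biobank is decided.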